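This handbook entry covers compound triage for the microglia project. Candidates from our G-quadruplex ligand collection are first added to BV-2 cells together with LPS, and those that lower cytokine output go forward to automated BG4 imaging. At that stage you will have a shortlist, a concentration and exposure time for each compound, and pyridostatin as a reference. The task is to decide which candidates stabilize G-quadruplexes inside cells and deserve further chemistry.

BG4 intensity can depend on a cell's activation state as well as on the ligand. In macrophages, adding LPS earlier or at the same time can wipe out the pyridostatin response, although joint addition still curbs cytokines. Imaging under screening conditions could therefore eliminate good candidates.

1. Verify each concentration's viability with LPS present, because stimulation can increase toxicity.
2. Plate each compound and its vehicle without LPS, at the screening concentration and duration. This is the essential step, because it tests stabilization where LPS cannot hide it.
3. Score each compound as its mean nuclear BG4 intensity over that of vehicle on the same plate, which controls for staining variation.
4. Advance compounds that score above one across three independent runs, since one bright plate may be chance. This supports stabilization but leaves the cause of cytokine suppression open.
5. Pilot LPS alone and LPS plus compound beside those wells, because the interaction is known from only one macrophage line and one ligand. Never reject a candidate solely because this pair looks alike.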